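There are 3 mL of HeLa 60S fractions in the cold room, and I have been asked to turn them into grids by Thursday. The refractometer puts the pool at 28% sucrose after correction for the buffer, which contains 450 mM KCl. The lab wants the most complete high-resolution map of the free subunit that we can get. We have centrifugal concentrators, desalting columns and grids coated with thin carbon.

My instinct is to desalt for contrast, but completeness is the goal, and subunits deprived of sucrose can stick together or lose their outer rRNA order. I could get a superb core on carbon and still have damaged particles. I will therefore hold sucrose at 12% while spinning and 1.2% when freezing.

For a single sixfold dilution, the diluent needs (72 − 28)/5 = 8.8% sucrose and (600 − 450)/5 = 30 mM KCl. I will make 15 mL, including 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT, add the pool and concentrate to about 2 µM. On Thursday, 3 µL of stock goes into 27 µL of sucrose-free grid buffer right before plunging.

Nobody has pinned down the best concentration, so a few grids will test either side of it. I will also judge the stalks and expansion segments independently of the headline resolution. Should any be missing, I will remake the sample with extra sucrose and compare matched particle sets at 6 Å before calling them flexible.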